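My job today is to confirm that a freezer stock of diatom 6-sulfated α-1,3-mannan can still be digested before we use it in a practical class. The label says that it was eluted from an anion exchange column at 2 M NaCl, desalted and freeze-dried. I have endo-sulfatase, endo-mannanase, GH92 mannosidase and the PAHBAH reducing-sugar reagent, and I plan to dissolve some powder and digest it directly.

Could something in this tube silence the enzymes? That happens with diatom medium that has only been concentrated and desalted, where other polymers remain and a negative is inconclusive. This stock has already been through anion exchange, so it needs no further cleanup. PAHBAH also responds to mannose-6-sulfate, the main product, so I need no second sulfatase. I will go ahead as planned, digest the dissolved powder with all three enzymes and subtract a heat-inactivated control. A clear rise in reducing sugar will show that the stock is digestible.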